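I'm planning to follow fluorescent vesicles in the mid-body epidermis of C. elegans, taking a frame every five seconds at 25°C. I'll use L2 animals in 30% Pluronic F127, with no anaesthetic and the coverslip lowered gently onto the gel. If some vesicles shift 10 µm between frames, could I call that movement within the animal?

Your mount leaves the space under the glass unspecified. Wherever restraint depends on contact with a wall, a little extra room can permit a lot of sliding, which could pass for transport.

Adults have that problem because they need friction from the glass as well as resistance from the gel. They cover about 120 µm in five seconds uncompressed, and 24 µm over 40 µm spacers. Getting down to 1–2 µm takes 30 µm spacers, which roughly halve their thickness and are well tolerated briefly. Experience varies among labs, so check those figures if you ever mount adults.

But L2 animals are larvae, which this gel holds on its own. Use cold 30% w/v F127 without beads, flatten it gently and let it set. Then track your vesicles as usual, reading those shifts as movement within the animal.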